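Food dyes are meant to reveal what a fly has eaten: offer a red meal and a blue one, then inspect its gut. But papaverine makes the blue dye indigo carmine less visible over time, and nobody knows why. Flies that swallow the mixture can look unfed, so their distaste for it is exaggerated.

The general difficulty is that a test substance can affect the evidence as well as the activity, and a single score blends the two.

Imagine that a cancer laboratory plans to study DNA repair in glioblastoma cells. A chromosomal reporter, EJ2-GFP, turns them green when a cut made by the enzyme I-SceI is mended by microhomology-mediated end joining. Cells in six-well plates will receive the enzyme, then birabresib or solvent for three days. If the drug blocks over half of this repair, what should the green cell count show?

Green fluorescence is this laboratory's gut colour, and birabresib its papaverine. The likeness is only one of logic, and cannot tell us the direction of error. As it happens, birabresib adds signal, turning some of these cells green without the enzyme. The count may therefore fall only slightly, or not at all, and an effective inhibitor could be dismissed. The effect is known for just one drug in one line, and its explanation is untested.

To obtain a count that can be interpreted, give every drug and reporter a matching pair of drug and solvent wells without the enzyme, and examine those first. If the drug raises background appreciably, switch to non-replicating reporter plasmids cut beforehand in a tube. Add the drug about two hours before introducing them and measure at 24 hours, using uncut, intact reporters under each treatment to correct for effects on expression.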